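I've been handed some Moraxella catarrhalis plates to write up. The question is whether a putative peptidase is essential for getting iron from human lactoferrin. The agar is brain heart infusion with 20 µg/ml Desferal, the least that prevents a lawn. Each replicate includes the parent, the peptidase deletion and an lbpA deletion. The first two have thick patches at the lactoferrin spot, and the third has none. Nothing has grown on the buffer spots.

My first thought is whether these patches could have formed without the receptor. That can happen when the chelator barely suppresses the lawn, particularly with transferrin, which probably lets some iron go to other uptake systems. The sign would be a receptorless strain growing at the protein spot. I would then need more Desferal before a healthy mutant meant anything.

But the lbpA deletion is that receptorless strain, and it has failed on the same protein and agar in the same runs. Growth here does require LbpA. This also fits lactoferrin's tighter hold on iron. I have no reason to repour the plates. Nor am I facing a negative result under harsh chelation that might inflate an accessory role, because the candidate grows.

I'll take the plates at face value, resuspend each patch in 1 ml of buffered saline, and compare OD600 across replicates. My report will show all three strains and say that the peptidase is not essential for LbpA-dependent growth on lactoferrin under these conditions.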